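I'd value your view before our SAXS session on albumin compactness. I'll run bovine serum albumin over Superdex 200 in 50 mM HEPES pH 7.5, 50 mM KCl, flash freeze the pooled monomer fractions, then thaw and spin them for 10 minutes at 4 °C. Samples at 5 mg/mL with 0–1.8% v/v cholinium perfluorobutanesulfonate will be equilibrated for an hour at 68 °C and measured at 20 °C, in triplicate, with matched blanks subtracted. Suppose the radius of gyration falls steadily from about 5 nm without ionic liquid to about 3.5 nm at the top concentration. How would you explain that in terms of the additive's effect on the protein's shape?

At face value, the additive compacts albumin. But native monomer has a radius of gyration near 2.8 nm, so why start at 5? Could the purified monomer have dimerized? That is slow in the cold, and even pure dimer gives only about 4 nm. The hour at 68 °C matters much more. Albumin partly unfolds and aggregates there, cooling won't reverse it, and SAXS weights large particles heavily. Perfluorobutanesulfonate could bind and limit that aggregation. I'd check whether I(0)/concentration falls too, and run unheated controls and SEC-SAXS on the heated samples. Your trend most likely means less heat-induced aggregation, and you can't assign it to a change in monomer shape.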